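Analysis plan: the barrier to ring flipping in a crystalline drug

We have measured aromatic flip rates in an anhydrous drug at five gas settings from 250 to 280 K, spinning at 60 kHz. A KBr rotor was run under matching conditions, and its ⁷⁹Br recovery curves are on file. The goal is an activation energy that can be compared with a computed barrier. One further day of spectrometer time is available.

The customary analysis converts bromine T1 to temperature and goes straight to an Arrhenius fit, passing any error in the temperature span into the barrier. Near room temperature, T1 can exaggerate that span by half while still matching the set points, lowering the barrier by about a third. It can also differ from the bromine shift reading by around 10 K. T1 is only weakly sensitive here, and friction may carry the rotor past its calibrated limit of about 296 K. We will therefore fix the scale first, working in kelvin, seconds and ppm.

1. All standards will be run at the five settings, with the drug's spinning rate and gas flows.
2. Relaxation temperatures will come from solving T1 = 0.0145 + 5330/T² + 1.42×10⁷/T⁴ + 2.48×10⁹/T⁶.
3. Drift-corrected bromine shifts will supply a second scale, T = T_ref − (δ − δ_ref)/0.025, tied to a known temperature at slow spinning.
4. The spare day's priority is a sealed rotor of neat methanol. We will convert its hydroxyl–methyl separation with T = 409.0 − 36.54Δ − 21.85Δ², accepting readings between about 180 and 330 K. Field drift does not affect this separation.
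5. Absolute temperatures and spans will be tabulated separately. Methanol will define the axis if a second method reproduces its span within about 1–2 K. A dissenting scale will be reported but excluded from any average.
6. We will fit ln k against 1/T and multiply the slope by −R to obtain the activation energy, naming the thermometer used. If no pair agrees, we will fit on every scale and quote the range of barriers.

Findings on these thermometers vary among laboratories, so step 5 tests our own probe and no borrowed correction will be applied. The report will note that external standards miss radiofrequency heating specific to the drug sample.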